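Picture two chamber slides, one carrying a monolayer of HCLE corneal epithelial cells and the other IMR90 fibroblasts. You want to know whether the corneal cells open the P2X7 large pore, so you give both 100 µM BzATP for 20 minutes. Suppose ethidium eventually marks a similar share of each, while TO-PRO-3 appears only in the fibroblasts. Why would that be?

HCLE monolayers really do this, and their ethidium uptake starts later too. Perhaps a shortened P2X7 prevents large pores, or perhaps normal pores are too scarce for detectable TO-PRO-3 entry. These observations can't tell you which. But the canonical pore should pass both dyes, so counting ethidium alone won't establish it. Run each dye separately, watch attached cells continuously, and compare onset against the fibroblasts, with vehicle and antagonist controls. When only ethidium enters, don't announce that the pore exists or is missing. Report which dye entered, when, and under what conditions.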